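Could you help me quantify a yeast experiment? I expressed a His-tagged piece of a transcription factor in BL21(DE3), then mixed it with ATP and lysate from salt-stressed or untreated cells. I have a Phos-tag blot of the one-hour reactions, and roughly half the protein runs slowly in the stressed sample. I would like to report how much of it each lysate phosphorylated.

Your blot shows where the reactions finished, but you also need to know where they began. Bacteria can phosphorylate a recombinant protein that has no kinase activity itself, so the lysate could account for all, some or none of that slow band. There is too little evidence to predict the amount in your preparation. I would do this:

1. Compare untreated and phosphatase-treated stock on Phos-tag and standard gels. Look for a slow band that is specific to Phos-tag and weakens with treatment.
2. If it is there, incubate the stock with untagged alkaline phosphatase at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂, until it declines no further.
3. After treatment, recover your protein on nickel resin so the phosphatase cannot undo the next reaction. Exchange into assay buffer free of phosphate and EDTA, and check what shift remains.
4. Rerun both lysates with that batch, adding zero-minute samples and a lysate-free control.

Report slow/(slow + fast) at one hour minus the same fraction at zero minutes, even if the stock looks clean.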